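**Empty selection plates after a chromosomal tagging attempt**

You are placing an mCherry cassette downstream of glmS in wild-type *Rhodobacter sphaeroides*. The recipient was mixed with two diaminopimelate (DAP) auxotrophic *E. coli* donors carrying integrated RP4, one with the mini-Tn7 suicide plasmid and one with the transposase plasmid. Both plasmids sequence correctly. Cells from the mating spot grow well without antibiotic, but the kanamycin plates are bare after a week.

Three-strain Tn7 matings can give no integrants in this species even when both donors encode transfer functions, so correct plasmids do not guarantee colonies.

**First remedy.** Add a DAP-dependent strain carrying the conjugal helper pEVS104. It looks redundant, yet it recovers integrants for reasons still unknown.

1. Wash all cultures and adjust them to OD600 3.
2. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g and spot on antibiotic-free DAP agar at 30°C. Try both four hours and overnight.
4. Resuspend in 1 mL and plate everything on selective Sistrom's agar without DAP.

**Stronger remedy.** Transient transposase expression is probably limiting. Establish a pBBR1 plasmid constitutively expressing tnsABCD in the recipient, grow it under selection, and then mate in the transposon. Expect substantially better recovery. Afterwards, grow integrants unselected for a day and patch twenty for plasmid loss.

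Confirm the junction by PCR. The evidence is limited and the volumes are starting points, so run several matings.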